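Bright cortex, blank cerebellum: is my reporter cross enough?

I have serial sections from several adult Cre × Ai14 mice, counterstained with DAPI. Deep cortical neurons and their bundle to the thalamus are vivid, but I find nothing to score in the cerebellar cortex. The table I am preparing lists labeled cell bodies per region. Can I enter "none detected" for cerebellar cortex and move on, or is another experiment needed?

Best answer: You can enter it and move on. Blank regions deserve suspicion when you are ruling out a projection, because a reporter that lights up a heavy bundle can still miss slender, isolated axons. That claim would call for strong Cre-dependent viral labeling on one side and a search of the target.

Your table counts cell bodies, which are large, fill well with tdTomato and are just what Ai14 is good at mapping. Score them against DAPI as usual, state your section spacing, and head the column "reporter-positive cell bodies."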